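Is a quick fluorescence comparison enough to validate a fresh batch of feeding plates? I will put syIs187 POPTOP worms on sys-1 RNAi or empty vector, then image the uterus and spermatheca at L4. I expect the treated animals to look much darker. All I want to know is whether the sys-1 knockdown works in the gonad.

Yes, use the drop in POPTOP as your confirmation. Grow both groups at the same temperature, pick matching L4 stages, and image the same region with identical, nonsaturating settings. Subtract background from each measurement, then divide the treated mean by the empty-vector mean. Effective knockdown should leave roughly a tenth of the control signal.

This reporter becomes tricky when people use it to decide whether a gene activates or inhibits Wnt signaling. In the L4 gonad it can brighten when repression is expected, as it does in warmed mutants of the activator LIT-1. Labs differ in their results on that, so anyone classifying genes should check its direction with those mutants and equally warmed controls, and examine POP-1 localization and cell fate.

You are asking only whether SYS-1 has been depleted. The reporter needs that coactivator and dims strongly without it in exactly this tissue, so those extra experiments are unnecessary here. Run the comparison, and accept the batch when you see about a tenfold drop.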